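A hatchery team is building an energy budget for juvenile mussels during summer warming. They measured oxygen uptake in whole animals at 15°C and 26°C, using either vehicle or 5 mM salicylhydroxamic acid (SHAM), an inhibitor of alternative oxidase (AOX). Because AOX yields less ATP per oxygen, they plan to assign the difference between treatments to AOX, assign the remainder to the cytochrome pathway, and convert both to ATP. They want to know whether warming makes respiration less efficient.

**Question 1. What could a quick conversion to ATP get wrong?**

It could show an efficiency loss that never happened. The calculation assumes that SHAM removes AOX respiration and changes nothing else. Yet a high dose can double or nearly triple uptake in unstressed animals, and cyanide alone can also stimulate it. Under stress, the rise may disappear or become a fall. AOX's calculated share could then climb from negative to zero or above, which the budget would misread as a switch toward wasteful respiration.

**Question 2. What should the team measure instead?**

They should find how much uptake SHAM removes during cyanide (KCN) exposure:

Apparent AOX capacity = rate(KCN) − rate(KCN + SHAM).

They begin by titrating SHAM, alone and with KCN, to find the smallest dose that maximally inhibits cyanide-resistant uptake. Stimulation has not been seen consistently across labs, so this also checks whether their mussels show it.

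At each temperature, they then run vehicle, each drug and the pair, using about ten mussels per group. Solvent, pH and duration must match, and every treatment needs a mussel-free blank. After modelling the drug-by-temperature interaction with mass and run date, they report capacity, the residual rate under both drugs, and signed single-drug changes from each temperature's vehicle.

They should also check responsiveness and oxidative damage, and test whether catalase suppresses any SHAM-induced rise, which would point to peroxide.

**Question 3. Which results can enter the energy budget?**

The vehicle rates can enter as total oxygen demand. Pathway percentages are ruled out if either drug stimulates or the separate reductions add to well above 100%, and an unchanged SHAM rate does not prove AOX idle. Capacity cannot substitute for flux, because it describes cyanide-treated animals and relies on SHAM being specific. The efficiency question stays open until oxygen isotope discrimination supplies the actual split.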